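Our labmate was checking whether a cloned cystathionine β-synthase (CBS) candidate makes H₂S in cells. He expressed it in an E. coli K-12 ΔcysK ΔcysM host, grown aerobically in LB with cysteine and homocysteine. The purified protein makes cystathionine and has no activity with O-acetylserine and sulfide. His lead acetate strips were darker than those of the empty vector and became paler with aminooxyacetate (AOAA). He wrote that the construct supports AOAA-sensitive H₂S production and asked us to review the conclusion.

His reading is sound. AOAA can push bacterial H₂S upward when cells contain a cysteine synthase that is removing sulfide made by other enzymes. Such proteins often appear as CBS candidates and share the cofactor that AOAA attacks. Here both host cysteine synthases are deleted, and the introduced protein does not perform their reaction. That sink is absent, so the usual comparison will do.

He should grow independent cultures of the construct and empty vector, each with and without AOAA, starting at 50 μM. He should expose the strips for equal times, keep them below saturation, quantify sulfide with methylene blue, and normalize to cell density.

Subtracting the matching empty-vector value gives the output attributable to the construct in each condition. Fractional inhibition is then 1 − (corrected output with AOAA / corrected output without it). This subtraction matters because host enzymes also release sulfide from cysteine and may respond to the inhibitor. A dose series with growth readings will complete the figure, and his sentence can stay as written.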